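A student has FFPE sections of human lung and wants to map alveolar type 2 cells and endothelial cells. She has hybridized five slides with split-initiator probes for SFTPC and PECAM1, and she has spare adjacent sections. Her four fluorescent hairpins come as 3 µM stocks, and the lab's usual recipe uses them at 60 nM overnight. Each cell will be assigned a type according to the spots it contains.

Question 1. Which setting should she reconsider, and why?

She should try 6 nM per hairpin while retaining the overnight incubation. At 60 nM, long HCR reactions can yield nonspecific spots and therefore false positive cells, probably because unused hairpins bind tissue or assemble without an initiator. A brief reaction would make true spots harder to see in autofluorescent lung. Dilution reportedly reduces the unwanted signal and still permits cell typing.

Question 2. How does she carry out the staining?

Stock volume equals final concentration times final volume divided by stock concentration, so she needs 6 nM × 500 µL ÷ 3,000 nM, or 1 µL, of each hairpin. She heats them in separate tubes at 95 °C for 90 seconds and cools them in darkness at room temperature for 30 minutes while the sections equilibrate in amplification buffer. She mixes all four into 496 µL of buffer, applies 100 µL per slide, adds coverslips and leaves them dark at room temperature for 12 to 16 hours. After washes of 5, 15, 15 and 5 minutes in 5× SSC with 0.1% Tween 20, she stains nuclei, quenches autofluorescence and mounts.

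Question 3. How does she reach trustworthy cell calls?

Only one laboratory's optimization favors 6 nM, so she compares 6, 20 and 60 nM on adjacent sections with matching no-probe controls, choosing the lowest that preserves known positives. A hairpin-free section reveals autofluorescence alone.

She excludes cells that fluoresce in a dye-free channel, counts spots inside expanded nuclear outlines and thresholds each marker at the upper tail of its distribution. The images should confirm the calls, with plausible shapes and few double positives. If abundant SFTPC spots merge, she reports integrated intensity. Absolute molecule counts are unvalidated, and for those she should also test digital HCR at 60 nM for 45 to 90 minutes.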